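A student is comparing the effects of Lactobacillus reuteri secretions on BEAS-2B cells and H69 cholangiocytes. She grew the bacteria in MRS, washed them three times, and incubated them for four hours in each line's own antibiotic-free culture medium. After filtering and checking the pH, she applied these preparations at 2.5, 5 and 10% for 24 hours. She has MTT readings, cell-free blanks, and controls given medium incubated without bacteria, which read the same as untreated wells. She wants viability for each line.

A well's absorbance is background plus a signal from metabolically active cells. As a simple model, write A = blank + S × c × b, where S is the untreated signal, c is the fraction left by the carrier liquid, and b is the fraction left by bacterial conditioning.

When the carrier is MRS, c can collapse and differ sharply between lines. It can reach one half at around 3% in BEAS-2B, about a tenth of the dose needed in H69. Dividing by a tiny c gives an unreliable b, so such experiments need broth titrations reaching well below 1%.

Here, however, the MRS was washed away before secretions were collected. The carrier is the cells' own medium, and its controls match untreated wells. Thus c is effectively 1, and the ordinary calculation follows:

Viability = 100 × b = 100 × (treated − blank)/(control − blank).

She should apply this at all three doses, use each line's own control, and compare the lines at equal doses with confidence intervals from independent preparations. Her existing design needs no broth titration.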